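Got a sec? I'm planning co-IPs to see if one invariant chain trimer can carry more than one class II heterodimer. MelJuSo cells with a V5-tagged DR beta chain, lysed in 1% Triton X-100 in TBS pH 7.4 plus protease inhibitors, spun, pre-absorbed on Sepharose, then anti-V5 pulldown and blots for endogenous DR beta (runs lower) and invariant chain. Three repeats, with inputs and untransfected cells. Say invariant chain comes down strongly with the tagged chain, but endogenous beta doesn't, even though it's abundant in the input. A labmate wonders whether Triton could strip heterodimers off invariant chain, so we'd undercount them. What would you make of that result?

The pulldown contains its own check on the detergent. Invariant chain is recovered through its contact with the tagged heterodimer, and an endogenous heterodimer would be held by the same kind of contact, with CLIP occupying the groove. That association normally survives Triton. Even if half the contacts broke, roughly half the endogenous partners would remain. Erasing the band would require nearly complete stripping, which fits poorly with strong invariant chain recovery, or a much weaker second binding site, for which there is no evidence here.

A second question is whether the two beta chains have the opportunity to share a trimer. Much of the endogenous beta in the input will be mature and already free of invariant chain, and excess invariant chain favours singly loaded trimers. However, MelJuSo cells continually make endogenous class II, so both forms should be assembling together. As a rough illustration, with only 10% of sites randomly occupied and equal synthesis of both chains, there would still be about one endogenous beta per ten tagged chains bound to invariant chain. A sensitive blot should detect that. Much lower occupancy or overwhelming tagged expression could hide mixed complexes, which limits claims about maximum capacity.

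The result would support predominantly one class II heterodimer per invariant chain trimer in the complexes recovered from these cells, with Triton stripping an unlikely explanation. It should be reported as no detectable mixed complexes, with a detection limit from an input dilution series, without claiming that a trimer can never carry more.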